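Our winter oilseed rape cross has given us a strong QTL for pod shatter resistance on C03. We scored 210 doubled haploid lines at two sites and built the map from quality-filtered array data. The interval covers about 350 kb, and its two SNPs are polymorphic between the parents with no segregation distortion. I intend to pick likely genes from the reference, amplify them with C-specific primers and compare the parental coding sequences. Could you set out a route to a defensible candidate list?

A list drawn up now could describe allelic differences in genes that one parent does not have. In rapeseed, a C segment is sometimes replaced by a duplicate of its A counterpart, or less often the reverse. Your SNPs could map accurately while reading A as the second allele. The first two steps matter most.

1. Return to the unfiltered calls and order them physically, since filtering removes the probes that expose a loss. Look for neighbours failing jointly in one parent and the same half of the lines. A couple of working SNPs inside the block do not disprove it. Code the block as present or absent and compare shatter scores.

2. Sanger sequence an amplicon from each parent, using primers that fit both homoeologues and enclose distinguishing bases. Double peaks mean both copies are there, and A-only peaks suggest C is lost. A failed C-specific PCR could merely reflect a primer mismatch.

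3. Align about tenfold long-read coverage from the suspect parent to a contiguous assembly, preferably the other parent's, excluding secondary alignments. Divide regional depth by the chromosome mean. Expect about zero for C and two for A after replacement, or zero and one after simple deletion.

4. For a replacement, collect border reads that change subgenome. Break them into 15-mers, remove those common to A and C, and locate each switch from the remainder. Verify both junctions by PCR and sequencing. Use one for genotyping after testing it on known heterozygotes.

5. Include every lost, duplicated or interrupted gene as a candidate. Search the sequence directly for unannotated homoeologues. Examine sequence and expression copy by copy, because total expression can rise despite a loss.

If the neighbours call normally and both copies have normal depth, follow your original plan. Scattered failures usually mean poor DNA or probe mismatches.

The evidence for such concealment is narrow, its frequency is unknown and the probe behaviour is inferred, so rely on your own traces and depths. Naming the causal gene will still take functional tests.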